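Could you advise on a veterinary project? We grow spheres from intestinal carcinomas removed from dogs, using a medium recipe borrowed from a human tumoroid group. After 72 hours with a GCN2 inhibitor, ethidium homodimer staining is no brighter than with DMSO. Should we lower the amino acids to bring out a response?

First check that borrowed recipe for Y-27632, which can suppress the core death caused by GCN2 inhibition. Compact spheres need no added starvation. Wash formed spheres, then run drug and DMSO, each with and without Y-27632, for 72 hours. Confirm that withdrawal is tolerated, and compare core staining against matched vehicles. Killing only after withdrawal indicates masking. Human evidence is limited and mixed, so test this in your dogs' cultures.

Check TP53 too, since killing apparently requires its function. If negatives persist, verify blockade of starvation-induced ATF4. Keep glutamine restriction exploratory, as labs report both killing and protection.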